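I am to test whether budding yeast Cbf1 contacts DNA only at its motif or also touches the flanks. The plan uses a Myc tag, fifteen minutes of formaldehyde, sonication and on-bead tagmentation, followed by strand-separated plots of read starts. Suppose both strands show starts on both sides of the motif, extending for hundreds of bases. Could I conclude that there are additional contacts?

That argument treats the ends of a molecule as evidence of where it was held, although the molecule gets cut again after capture. Original ends enclose the attachment point. Later ones can fall anywhere along the molecule, and surviving offcuts then look as though they had attachments of their own.

Here the attachment is the Cbf1 crosslink and the second cutter is Tn5, which probably keeps offcuts on the beads by holding them to their neighbours. Tagmentation mixes the strands and skews inserts longer, so a single contact could produce the whole pattern. I might report flanking contacts that don't exist.

I could conclude nothing about them from this library. Tagmentation resolves position less well than ligation, so I need adapters on the sonicated ends. I'll shear short, elute, reverse crosslinks and purify, then end-repair, A-tail and ligate. Paired-end reads will give the insert lengths. Plotting isolated motifs in both 200 bp and 2 kb windows, I should see a broad forward lobe on the left and a reverse lobe on the right. Signal that those insert lengths cannot explain would hint at distant contacts, but contacts just beside the motif would be hidden within the lobes and need a near-base method such as ChIP-exo.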